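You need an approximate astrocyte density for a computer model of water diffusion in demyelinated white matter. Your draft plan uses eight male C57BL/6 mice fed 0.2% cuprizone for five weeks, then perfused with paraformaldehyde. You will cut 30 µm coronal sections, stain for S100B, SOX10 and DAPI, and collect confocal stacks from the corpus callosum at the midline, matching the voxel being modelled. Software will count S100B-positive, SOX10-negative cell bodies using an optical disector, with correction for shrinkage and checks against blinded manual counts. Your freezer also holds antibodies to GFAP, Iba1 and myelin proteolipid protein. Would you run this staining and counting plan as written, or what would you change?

Counting cells by a marker works when the marker fills the cell body, labels most of the cells you want, and can be told apart from labelling of anything else. S100B does the first two well for astrocytes. Its weakness in white matter is that oligodendrocyte lineage cells can also express it, and after five weeks of cuprizone the callosum contains many precursors and newly differentiating cells. Those cells carry SOX10, however, so your plan already removes them.

Next, think about whether the injury changes what you can see. Reactive astrocytes enlarge and generally keep their S100B. Larger cells would inflate a simple count of profiles, but the optical disector counts each cell once at a defined point, regardless of size. Microglia crowd the lesion and may contain engulfed material, yet specks of debris are unlike a filled cell body around a DAPI-stained nucleus. Your blinded manual counts will show whether the software is confused by crowding, so Iba1 would add little. GFAP would not improve matters either, because it mainly shows tangled processes that are hard to assign to individual cells.

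Then consider the tissue itself. Sections of 30 µm leave enough depth for a disector with guard zones, and you already correct for shrinkage, which would otherwise overstate density. Demyelination varies along the callosum, but you are sampling the location being modelled, and this strain, dose and duration reliably affect the midline. Proteolipid protein staining would describe the lesion without changing the count. Eight animals are ample for an approximate mean, and any few astrocytes missed should matter less than the simplifications in a diffusion model.

Run the staining and counting plan as written. I am confident it will give an astrocyte density accurate enough for your model, and the other antibodies can stay in the freezer.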